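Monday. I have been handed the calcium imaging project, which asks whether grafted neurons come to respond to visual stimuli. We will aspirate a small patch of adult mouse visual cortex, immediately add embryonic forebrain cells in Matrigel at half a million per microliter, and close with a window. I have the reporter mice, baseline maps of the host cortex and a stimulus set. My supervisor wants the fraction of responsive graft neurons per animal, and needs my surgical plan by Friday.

Those responses arise through host axons entering the graft, so gaps at the border could masquerade as unresponsive neurons. I was tempted to add plenty of Matrigel for security, but 1:2 or 1:3 with medium can leave just such gaps, along with erratic graft sizes. I'll use 20% Matrigel (1:4), which should set in the cavity even though it probably misses the usual firm-gel concentration. Going to 1:5 might gain vessels but cost tissue. Labs disagree and the evidence is slight, so I'll first inspect two-week grafts at 1:3, 1:4 and 1:5 for size and contact.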